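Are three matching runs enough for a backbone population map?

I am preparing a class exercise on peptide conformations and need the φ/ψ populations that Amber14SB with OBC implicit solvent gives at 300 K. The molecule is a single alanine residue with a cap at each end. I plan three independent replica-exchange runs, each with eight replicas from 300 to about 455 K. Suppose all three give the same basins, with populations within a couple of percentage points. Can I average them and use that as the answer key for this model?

Yes, average them.

Matching repeats mislead when all the runs are held behind the same barrier. That is a real problem for cyclic peptides of about 7–10 residues in implicit solvent. Ring closure couples their backbone torsions, so leaving a basin can require neighboring angles to flip together, and repeats of one protocol can agree closely on a non-native structure. Predictions for those molecules call for pooling different samplers and force fields.

Your molecule is one capped residue with no ring. It has a single φ/ψ pair, neither angle has to wait for the rest of a cycle to move, and your ladder readily crosses the barriers between its basins. Your answer key also describes one specified model, so any preference built into that force field or solvent is part of the correct answer.

The ordinary procedure is all you need:

1. Build and minimize the molecule with Amber14SB and OBC, then start the three runs with different random seeds.
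2. Run your eight-replica ladder as planned, saving coordinates at regular intervals.
3. Drop the first 10% of each run as equilibration and collect the frames at 300 K. If your files follow individual replicas, sort the frames by temperature first.
4. Calculate φ and ψ for each frame and bin them on the same grid for all runs.
5. Draw one set of basin boundaries. In each run, a basin's population is its frame count divided by the total number of retained frames.
6. Average each population over the three runs, and divide the standard deviation between runs by √3 to get its standard error.

Put the averaged map and those populations in the answer key, labeled as Amber14SB with OBC at 300 K.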